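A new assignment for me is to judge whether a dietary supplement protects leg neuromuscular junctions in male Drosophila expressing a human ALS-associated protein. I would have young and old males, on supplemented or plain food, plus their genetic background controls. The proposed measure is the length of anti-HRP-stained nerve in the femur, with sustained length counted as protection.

Sustained length won't prove protection. In females of several flight-impaired mutants, flight muscle nerves keep their length or grow while losing synaptic markers. Should male legs behave likewise, I could credit a useless supplement.

I'll first co-stain all groups for Synapsin and test climbing. Working blind, I'll trace length, pick terminal swellings by anti-HRP alone, and calculate each fly's percentage positive for Synapsin. If both measures decline more in untreated disease flies than in background controls, length is usable. If only Synapsin does, I'll judge the supplement by markers, adding postsynaptic dPak.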